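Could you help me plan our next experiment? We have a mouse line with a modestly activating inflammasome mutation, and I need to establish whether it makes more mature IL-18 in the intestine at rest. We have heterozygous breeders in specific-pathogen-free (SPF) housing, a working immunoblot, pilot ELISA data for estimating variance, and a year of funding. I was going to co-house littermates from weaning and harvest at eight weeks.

Co-housing littermates is the standard approach, but it leaves both genotypes with abundant commensal-induced IL-18, which can swamp your entire effect. Build the year around a germ-free comparison, where wild types should make very little and mutants may keep producing it.

1. Measure serum IL-18 now, as it can differ even under SPF conditions. Blot your pilot tissue too. If cleavage already differs clearly, detection needs no rederivation.
2. Otherwise, book germ-free embryo transfer and allow several months to breed littermates from heterozygotes. Monitor sterility with cultures and 16S PCR.
3. Harvest whole ileum and colon from both genotypes in both housing conditions, matching age and sex.
4. Run the samples together, normalize to protein, and look for a stronger 18 kDa band in mutants.
5. Fit genotype, housing and their interaction for each segment, checking that germ-free wild types really run low.

Keep the SPF arm, because experience is limited to one line and some mutations may need microbes. Antibiotics are an incomplete, untested substitute, and stimulation can raise IL-18 equally in both genotypes.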